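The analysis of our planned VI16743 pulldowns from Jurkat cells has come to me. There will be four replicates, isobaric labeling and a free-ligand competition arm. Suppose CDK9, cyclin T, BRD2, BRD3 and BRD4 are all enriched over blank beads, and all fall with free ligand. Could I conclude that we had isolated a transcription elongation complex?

I would be treating things that leave together as things bound to each other. But a competitor identical to the bait removes its targets and their passengers alike, so separate targets can masquerade as one assembly.

CDK9 binds broad-spectrum beads anyway, and it wouldn't readily explain BRD2 or BRD3, which lack BRD4's recruiting motif. The ligand is probably entering their bromodomains, and my "complex" would conceal three targets.

Joint enrichment of these proteins is a known property of VI16743 and of other, chemically varied kinase-inhibitor beads. So I would write "putative direct binders; indirect capture not excluded", despite CDK9, and even if I can't spot an acetyl-lysine mimic. I'll request two more dose series, one with a BET inhibitor and one with a selective CDK9 inhibitor. Direct binders should leave in the first and remain in the second, whereas passengers should follow CDK9 off the beads.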